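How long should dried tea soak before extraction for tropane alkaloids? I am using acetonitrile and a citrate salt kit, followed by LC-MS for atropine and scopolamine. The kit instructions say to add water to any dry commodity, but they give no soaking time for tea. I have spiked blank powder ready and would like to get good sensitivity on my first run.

Leave the water out, and shake 2.5 g of powder in 20 mL of acetonitrile for about 30 minutes before adding 1.6 g of your salts. Soaking suits pesticides but can markedly lower tropane signals. These bases are over 99% charged in citrate buffer, so they probably remain in the water layer you discard.

This rests on sparse evidence from spiked tea, so try your own both ways with equal acetonitrile volumes. Compare raw peak areas, since internal standard correction masks losses, and adopt soaking only if those areas support it.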